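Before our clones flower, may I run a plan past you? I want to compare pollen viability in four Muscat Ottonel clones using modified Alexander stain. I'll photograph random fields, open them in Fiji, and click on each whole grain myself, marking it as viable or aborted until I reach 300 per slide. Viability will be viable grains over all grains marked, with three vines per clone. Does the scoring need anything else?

Your scoring is fine as it stands, because you will be identifying whole grains by eye.

With this cultivar and stain, you may well see small fuchsin-stained blobs next to viable grains. They cause trouble when software calculates viability by dividing particles in the green channel by particles in the red. The blobs register only in green, so any that pass the size filter enlarge the viable count while leaving the total unchanged. That kind of analysis calls for a separate minimum area in each channel, checked against hand counts.

In your plan, Fiji merely records your clicks. Every object you mark is a whole grain, and every viable grain also goes into your total. A blob gets no click, so it enters neither number, whatever it consists of. You need no size cutoff or correction.

Go ahead and mark your 300 grains per slide, including the small aborted ones. Calculate 100 × viable/(viable + aborted), and compare the clones using the vines as replicates.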